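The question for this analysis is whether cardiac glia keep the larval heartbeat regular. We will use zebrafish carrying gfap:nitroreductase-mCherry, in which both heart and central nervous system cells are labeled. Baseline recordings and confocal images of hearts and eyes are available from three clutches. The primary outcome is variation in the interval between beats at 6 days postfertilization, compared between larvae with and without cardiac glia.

Larvae will receive metronidazole or vehicle by caudal vein injection on days 3 to 5, because bathing would also destroy central glia. This route can ablate cardiac cells without detectably reducing retinal ones. Whole-body dilution does not preclude it, since the bolus passes through the heart first, and entry into neural tissue need not deliver a killing dose.

We will calculate background-corrected mCherry loss per organ as 1 − treated mean / vehicle mean and use the lowest dose that depletes the heart. Sparing has limited support, so the retinal confidence interval must exclude unacceptable loss.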